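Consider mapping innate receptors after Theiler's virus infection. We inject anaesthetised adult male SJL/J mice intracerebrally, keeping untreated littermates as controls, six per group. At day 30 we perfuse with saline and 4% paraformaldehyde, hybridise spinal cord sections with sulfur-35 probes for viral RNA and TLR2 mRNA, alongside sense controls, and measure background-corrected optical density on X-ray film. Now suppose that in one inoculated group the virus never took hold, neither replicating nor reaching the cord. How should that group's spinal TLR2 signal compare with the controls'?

Without replication, your inoculated mice still differ from their untreated littermates in having had an anaesthetic, a needle wound and a dose of inoculum, so the question is whether any of these could raise TLR2 in the cord a month later.

The needle is a fair suspect, because injured tissue induces TLR2 in microglia. The inoculum could add to this, since even non-replicating virions, along with any serum or cell debris in the stock, can stimulate innate receptors, and some will enter the cerebrospinal fluid. However, that response is concentrated around the injection and largely subsides over days to a couple of weeks. To shift film density at day 30, it would have to persist across an appreciable area of distant cord without a continuing stimulus. A track that damaged descending fibres might leave a small patch of reactive microglia, but a routine injection is unlikely to move the group mean. Any effect of a brief anaesthetic will be long gone.

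The processing can also contribute signal. Sulfur-35 probes can stick nonspecifically to tissue, and white and grey matter can give different backgrounds. Your sense sections estimate that binding, and with no demyelination or infiltrate there is no reason for it to differ between groups at matched cord levels. Saline perfusion removes TLR2-expressing blood cells and paraformaldehyde limits probe access somewhat, but both act equally on the two groups.

You should therefore expect spinal TLR2 signal to be indistinguishable from that of the controls, at a low basal level that may be barely above film background. The viral probe should give only background in both groups. Sustained spinal TLR2 induction in this model depends on virus reaching the cord and driving inflammation there, and inoculation alone should not reproduce it.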